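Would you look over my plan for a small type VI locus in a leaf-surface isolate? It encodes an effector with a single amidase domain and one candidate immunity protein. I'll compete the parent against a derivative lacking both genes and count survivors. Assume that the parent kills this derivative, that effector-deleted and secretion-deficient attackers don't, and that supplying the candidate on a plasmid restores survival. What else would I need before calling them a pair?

Call them a pair on that evidence, using the self-competition you have planned. A second species becomes necessary when a predicted toxic domain spares unprotected kin, since their survival can conceal real activity and make an immunity gene seem needless. Your effector has one toxic domain, and it kills kin. Your controls tie that killing to the effector and its secretion, while rescue identifies the partner.

Run the competitions with independent cultures, include empty-vector prey beside the complemented prey, and report the assignment from those counts.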